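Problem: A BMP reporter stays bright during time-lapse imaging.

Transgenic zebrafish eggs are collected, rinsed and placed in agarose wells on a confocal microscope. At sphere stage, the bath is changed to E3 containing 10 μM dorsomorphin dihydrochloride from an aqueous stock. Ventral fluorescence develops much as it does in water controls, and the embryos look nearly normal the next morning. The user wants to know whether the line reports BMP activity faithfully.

Remove the chorions before adding the inhibitor. Leaving them on reportedly weakens this treatment greatly, so your reporter may be correctly showing continued signalling. At about 3 hours post fertilization, give all groups 0.5 mg/mL pronase until the first chorions collapse, then rinse three times in E3. Keep the embryos submerged on agarose and repeat the 10 μM exposure at sphere stage, expecting moderate dorsalization. Hold off on higher doses, which risk off-target effects. Because the evidence is one laboratory's unquantified observation, image intact siblings alongside, with and without drug.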